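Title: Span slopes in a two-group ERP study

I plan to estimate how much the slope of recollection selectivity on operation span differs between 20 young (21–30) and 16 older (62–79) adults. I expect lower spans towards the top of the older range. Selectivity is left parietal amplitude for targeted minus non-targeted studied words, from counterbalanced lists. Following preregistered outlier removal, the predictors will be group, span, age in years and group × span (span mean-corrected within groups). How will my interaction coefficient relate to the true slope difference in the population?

My first thought is whether adjusting for age could manufacture an interaction, since age and span will be correlated in the older group. But correlation between predictors doesn't itself bias least squares. Age precedes both span and selectivity, so adjusting for it removes confounding. The cost is precision: a correlation of, say, −0.4 would inflate the older slope's standard error by at most roughly 9%.

I do notice that the model gives both groups one age slope. If selectivity falls with age only in older adults, some of that decline could leak into their span slope. However, their age range is about twice as wide, so they supply roughly three quarters of the within-group age variation and largely set the shared slope. Only about a quarter of their age effect would remain, reaching span through an imperfect correlation. It would take a very steep decline for that to rival the sampling error, and adding group × age as a sensitivity analysis would check it.

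Then I consider measurement error. Noise in the ERP difference score widens the interval without biasing the raw slopes. Error in span flattens them relative to underlying working memory capacity, but your question concerns operation span as measured. Centring span within groups changes the meaning of the group coefficient and leaves the slopes alone.

So I expect your coefficient to be an approximately unbiased but imprecise estimate of the population difference in span slopes, holding age constant. With young coded 0 and older coded 1, it is the older slope minus the young slope, in microvolts per span point. With 36 people it could land well above or below the truth, about equally often, so I would report it with its confidence interval whether or not it is significant.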